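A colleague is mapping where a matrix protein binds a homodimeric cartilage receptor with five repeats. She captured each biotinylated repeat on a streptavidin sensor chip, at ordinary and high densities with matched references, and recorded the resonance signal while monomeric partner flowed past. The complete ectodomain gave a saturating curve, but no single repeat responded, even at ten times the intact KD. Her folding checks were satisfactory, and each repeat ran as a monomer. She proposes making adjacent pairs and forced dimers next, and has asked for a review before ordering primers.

Her plan is sound. New constructs are premature when fragments have failed only in a washed plate assay with pentameric preys, because such fragments can still bind well by surface plasmon resonance. Her negatives, however, already come from that measurement, with every repeat immobilised and a working positive control. She has also raised the density and examined folding and oligomeric state. She should order the primers for the four adjacent pairs and the forced dimers, then test them beside the complete ectodomain. Some tandem repeats bind only when joined to a neighbour.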